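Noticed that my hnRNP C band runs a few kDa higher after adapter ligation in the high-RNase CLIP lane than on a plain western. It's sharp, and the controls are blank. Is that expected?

Yes, that's expected. The protein now carries a short crosslinked RNA stub plus the ligated adapter, so it migrates more slowly than the free protein on a western. Each nucleotide adds about 0.33 kDa, making a 20-nucleotide adapter roughly 7 kDa, though the apparent shift varies and longer or dye-labelled adapters add more.

A sharp band at high RNase with blank controls is just what you want. hnRNP C runs at around 40 kDa, and C1 and C2 sometimes resolve as a close doublet.

Go ahead with the low-RNase sample, which should smear upwards from that position. For libraries, cut from just above the high-RNase band to about 40 to 60 kDa higher, since the band itself mostly contains fragments too short to map.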